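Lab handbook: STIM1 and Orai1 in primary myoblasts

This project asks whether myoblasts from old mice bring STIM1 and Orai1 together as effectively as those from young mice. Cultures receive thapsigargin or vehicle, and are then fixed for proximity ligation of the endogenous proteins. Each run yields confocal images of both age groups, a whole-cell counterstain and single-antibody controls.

Measure spot count, area and intensity, and select the primary readout from controls before comparing ages. Store depletion can enlarge spots without adding any, so counting alone may miss association. Whether counts rise varies between laboratories for reasons still untested, so check in our cultures.

1. Amplify samples together for equal times, and image identically without saturation. Both stages affect apparent size.
2. Outline cells from the counterstain and subtract background, so that boundaries are independent of the spots.
3. Derive one threshold per run from single-antibody controls, retaining vehicle spots. Thresholding each image separately distorts area.
4. Use Fiji's Analyze Particles with only a minimum size. Watershed and shape filters split or reject large spots.
5. Record count, integrated intensity, total area and mean area (total area divided by count, where spots exist), since any could carry the response.
6. Adopt the measure that most consistently distinguishes thapsigargin from vehicle in young cells. Choosing now keeps the age result from biasing you.
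7. Compare treatment responses between ages across independent runs. Check area against intensity, nearby thresholds and calcium entry to catch artefacts.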